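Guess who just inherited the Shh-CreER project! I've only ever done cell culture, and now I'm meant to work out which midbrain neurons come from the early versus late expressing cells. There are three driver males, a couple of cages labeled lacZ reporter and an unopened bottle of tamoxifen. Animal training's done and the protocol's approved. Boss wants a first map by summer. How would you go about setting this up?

Congratulations! Start with breeding, as that sets your schedule. Genotype everything, confirm the reporter is Cre-dependent, and pair the males with reporter females, ideally homozygous. Have someone teach you morning plug checks (noon that day is E0.5) and gavage.

Dissolve tamoxifen at 20 mg/ml in corn oil at 37°C, protected from light. Pilot one dose of around 75 mg/kg, protocol permitting, at E9.5, and look for blue ventral midbrain at E12.5.

Then compare pulses at E8.5 and E11.5, with three litters each and an oil-only control. Collect at E18.5, since tamoxifen often disrupts delivery. Fix briefly, because overfixation kills X-gal activity, and costain alternate sections for β-galactosidase and tyrosine hydroxylase to identify dopamine neurons. Allow four to five months, and practice sectioning on Cre-negative littermates.

If a conclusion rests on a blank region, check tamoxifen timing and dose first. Then, if your reporter is ROSA26R, cross-check with the neuronal reporter Tau-mGFP-nLacZ, since ROSA26R may miss some neurons, though that's uncertain in midbrain.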